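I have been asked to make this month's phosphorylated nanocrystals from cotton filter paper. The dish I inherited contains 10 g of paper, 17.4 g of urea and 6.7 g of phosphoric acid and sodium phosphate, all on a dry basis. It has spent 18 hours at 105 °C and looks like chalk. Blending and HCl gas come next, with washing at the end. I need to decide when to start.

Urea disappears much more slowly than water at 105 °C, so a chalky appearance cannot tell me the cure is complete. If I gas this unwashed cake too early, it will go black almost at once, without any heating, and I cannot wash that out.

I will leave it in the vented oven and log its weight through the linear fall and the slower tail from labile products. It should settle slightly above 16.7 g after two to three days in total. That timing rests on one formulation, so I will try a crumb in HCl before committing everything.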